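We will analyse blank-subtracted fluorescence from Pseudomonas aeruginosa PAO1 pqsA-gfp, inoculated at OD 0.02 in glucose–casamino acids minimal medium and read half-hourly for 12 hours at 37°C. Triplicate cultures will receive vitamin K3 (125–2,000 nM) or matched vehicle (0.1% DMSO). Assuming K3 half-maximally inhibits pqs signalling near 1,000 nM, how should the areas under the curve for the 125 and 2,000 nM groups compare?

Let's follow the signal from the promoter outward. PqsR activates pqsA as quinolones accumulate, so we first ask whether K3 simply leaves fewer cells to make them. K3 can redox-cycle, but 2 μM is far below the concentrations that normally slow PAO1, which has strong efflux and antioxidant defences. Mimicking our expected effect would take a substantial growth delay, which is unlikely and would show in the OD readings. Some K3 may be exported or metabolised, but an effective half-maximal concentration already largely includes those losses.

Next, the transcript becomes GFP, which needs oxygen to mature and stays in the cells until degraded. Could K3 intercept the signal here? Micromolar quinone should neither consume much extra oxygen nor absorb appreciable light at GFP wavelengths. Finally, subtracting the blank removes medium fluorescence but leaves cellular background, including some pyoverdine. That could compress the difference, but should not reverse it with a well-induced reporter.

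We therefore expect a clearly smaller area at 2,000 nM than at 125 nM. Assuming simple inhibition with a Hill slope of one, rough estimates are 33% and 89% of vehicle, respectively. The high-dose area should be roughly 40% of the low-dose area, with feedback and background affecting the exact ratio.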